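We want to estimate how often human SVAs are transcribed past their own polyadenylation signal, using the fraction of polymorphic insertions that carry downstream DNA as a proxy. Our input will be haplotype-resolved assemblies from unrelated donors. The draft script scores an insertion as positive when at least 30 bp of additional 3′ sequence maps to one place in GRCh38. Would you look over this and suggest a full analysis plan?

First, replace the length rule with a comparison of short 3′ segments against candidate sources and their flanks. Although the median 3′ transduction is around 250 bp, these insertions carry some of just 9 bp, which your script scores as negative. The uniqueness rule loses some longer ones too. The size of the combined shortfall is not settled.

To collect segments, align every insertion and 500 bp of each flank to the subfamily consensus. Review the alignments manually, keeping additional non-poly(A) 3′ sequence within the target-site duplications (TSDs). Seek sources in GRCh38, T2T-CHM13 and your donors' insertions, next to the segment's origin if it maps. Confirm a source by locating its TSD in the segment.

Next, let your data set the cutoff, because a few bases of mutated tail might match an A-rich TSD accidentally. Choose candidates by resemblance of the SVA, ignoring the segment. Score segments under 30 bp against the sequence immediately after those candidates' tails, then after equally many unrelated tails. Go down to the shortest length at which candidates clearly match more often. If the two rates are similar, those segments stay unresolved and outside the confirmed count.

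For multiple hits, map portions separately, as a segment can contain several loci. Apply an identity filter, then discard as origins any hits followed by poly(A) or enclosed with an SVA by one TSD pair, though such a copy could still be the direct source. Prefer hits found at the equivalent chimpanzee locus, and record unresolved ties as ambiguous origins.

Do not require a named source for every longer transduction, since roughly one carrier in six has none recoverable. Divide carriers by all insertions examined, and present that fraction twice, once with the short calls and once without.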